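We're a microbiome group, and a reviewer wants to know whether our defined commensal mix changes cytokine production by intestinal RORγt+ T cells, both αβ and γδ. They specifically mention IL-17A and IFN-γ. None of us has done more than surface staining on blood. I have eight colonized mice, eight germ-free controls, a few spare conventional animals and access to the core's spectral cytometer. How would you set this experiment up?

I'd stimulate small intestinal lamina propria cells and stain for cytokines and RORγt together. Practice on the spare mice first, titrating antibodies, because the isolation is the hardest part.

Remove fat and Peyer's patches, strip the epithelium twice in 5 mM EDTA with 1 mM DTT (15 minutes, 37°C), and rinse well. Digest for about 30 minutes in 0.5 to 1 mg/mL collagenase VIII with DNase, then enrich on 40/80% Percoll.

Give a million cells four hours with PMA (50 ng/mL), ionomycin (500 ng/mL) and brefeldin A (5 µg/mL), alongside a brefeldin-only control. Gut RORγt+ γδ cells make almost no IFN-γ this way, so both groups could look negative. For them, add a well primed with IL-23 (40 ng/mL, three hours, no transport inhibitor), followed by PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) for 3.5 hours, with a monensin-only control. Confirm this works in your pilot, and report it separately as inducible capacity.

Stain with fixable viability dye, Fc block, CD45, CD3, TCRβ, TCRγδ, CD4 and CD8α. Use a Foxp3 kit for RORγt, Foxp3, IL-17A and IFN-γ. Foxp3 separates out the RORγt+ Tregs that commensals induce. If the pilot's cytokine signal is weak, try a brief 2% formaldehyde prefix. Ask the core for help with single stains, fluorescence-minus-one controls and unstained gut for autofluorescence.

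Process two mice per group daily, and report frequencies and absolute counts per mouse. Germ-free mice have few Th17 cells, so acquire the whole sample.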